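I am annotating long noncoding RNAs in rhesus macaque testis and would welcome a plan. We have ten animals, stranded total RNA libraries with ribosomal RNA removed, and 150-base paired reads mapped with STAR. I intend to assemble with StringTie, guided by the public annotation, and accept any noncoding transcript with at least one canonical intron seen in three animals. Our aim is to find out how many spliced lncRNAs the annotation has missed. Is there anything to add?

Add a junction screen before assembly. Your libraries will hold plenty of unspliced RNA containing Alu elements and other repeats. If editing, polymorphism or error makes a read differ from its source, STAR may prefer to split it across neighboring copies. An unspliced fragment then becomes a two-exon lncRNA. Its false intron can be canonical, well anchored and present in all ten animals, so stricter support thresholds will not protect you.

EASTR performs the screen, which you should apply to each animal as follows.

First, cut a 100-base window centered on each of a junction's splice sites. Compare the two using permissive minimap2 settings: k-mer length 3, minimizer window 2, chaining score 25, match 3, mismatch penalty 4, gap opening 12/32 and extension 2/1. If nothing aligns, the junction stays.

Second, measure copy number. Use Bowtie2 end-to-end to count genomic hits for the central 30 bases of each aligned segment, and for a hybrid joining the 15 exonic bases from each side of the junction.

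Third, classify. Similarity is two-anchored when it reaches at least seven bases to either side of both sites and the start positions differ by under 14 bases. Flag such a junction when both segments map repeatedly or the hybrid maps contiguously. Of the others, spare those with an offset of 43 bases or more and no hybrid hit, as they are probably duplicated exons. Flag the remainder only when both segments have about ten hits or more.

Fourth, delete the alignments behind flagged junctions, screen the public annotation likewise, and assemble. Avoid blanket repeat masking, because real lncRNAs often splice within repeats.

Last, audit the outcome. Removed junctions should be overwhelmingly unannotated and have low SpliceAI scores. Against an unfiltered assembly, reference transcripts should barely change, though tandem families deserve inspection. Support for this screen comes mainly from agreement with annotation, so treat surviving lncRNAs as candidates.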